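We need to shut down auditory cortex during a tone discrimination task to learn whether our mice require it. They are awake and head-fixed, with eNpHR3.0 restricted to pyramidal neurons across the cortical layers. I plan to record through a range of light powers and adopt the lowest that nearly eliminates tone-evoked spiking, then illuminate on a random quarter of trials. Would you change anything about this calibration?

Your opsin is in pyramidal neurons, so the light withdraws excitation. Lasting bursting is a worry when strong interneuron silencing leaves recurrent excitation unchecked, and even there the evidence is unquantified and differs by lab. You are suppressing the excitatory cells themselves, so proceed as planned.

Measure spiking across depths at each power and choose the lowest that gives near-complete suppression. Include the usual opsin-free controls for heating and visible light, taper the offset to limit rebound, and check that firing recovers between trials. Then compare accuracy with and without illumination.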